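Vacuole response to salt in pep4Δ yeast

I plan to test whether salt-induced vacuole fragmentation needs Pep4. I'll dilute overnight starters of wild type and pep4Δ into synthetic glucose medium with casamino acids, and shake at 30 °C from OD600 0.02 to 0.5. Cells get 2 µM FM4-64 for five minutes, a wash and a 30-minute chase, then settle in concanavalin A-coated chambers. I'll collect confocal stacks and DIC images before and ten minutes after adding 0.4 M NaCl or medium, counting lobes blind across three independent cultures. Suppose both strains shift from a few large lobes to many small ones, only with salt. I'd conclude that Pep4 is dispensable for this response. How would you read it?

The conclusion would be wrong if the mutant appeared to fragment its vacuoles without actually doing so. One possible cause is the labelling. FM4-64 reaches the vacuole through endosomes, and a 30-minute chase is fairly short, so residual puncta could be counted as small lobes. However, the starting images show that dye has already reached a few large compartments, and the medium control covers continued trafficking. Endosomal staining would not explain those large outlines disappearing only with salt, particularly if DIC agrees.

A second possibility comes from the mutation. Without Pep4, vacuoles retain autophagic bodies and other internal vesicles, which could make them look subdivided. Overnight starters may contain such material, but growth from OD600 0.02 to 0.5 allows between four and five doublings in medium that induces little autophagy, substantially diluting it. Any remaining bodies would be present before salt and would lie inside a continuous vacuolar rim.

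Osmotic water loss can also fold a vacuole so that a single section resembles several compartments. Confocal stacks reduce that ambiguity, and ten minutes is a reasonable interval for fragmentation to develop. They cannot prove that every neck has been severed, but the claim concerns the visible response and does not need that resolution.

Finally, proteases activated by Pep4 can persist for generations after the gene is lost. That is unlikely to matter in an established strain grown through a colony and a starter, and the conclusion concerns Pep4 itself rather than all vacuolar proteolysis.

None of these risks is likely to produce the stated pattern, so the experiment should go ahead as planned. That result would support, with good confidence, the reading that Pep4 is dispensable for fragmentation after ten minutes in 0.4 M NaCl.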